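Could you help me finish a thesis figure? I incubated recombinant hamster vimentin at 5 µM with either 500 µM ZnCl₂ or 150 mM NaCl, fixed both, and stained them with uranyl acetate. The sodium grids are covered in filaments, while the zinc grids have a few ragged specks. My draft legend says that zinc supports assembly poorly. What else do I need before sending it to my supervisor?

That legend could report failure where vimentin has actually formed large bundles, which stained grids tend to miss. Repeat the zinc reaction directly on a microscope slide, mixing 5 µL of 10 µM protein with 5 µL of 1 mM ZnCl₂. Include 2.5 mM final zinc, where bundling is better established. Cover, keep moist for 15 minutes, and photograph by differential interference contrast without washing anything. Confirm protein in the fibres using FITC-labelled vimentin. Base the zinc panel on those images, and retain your electron micrographs for the much thinner NaCl filaments.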